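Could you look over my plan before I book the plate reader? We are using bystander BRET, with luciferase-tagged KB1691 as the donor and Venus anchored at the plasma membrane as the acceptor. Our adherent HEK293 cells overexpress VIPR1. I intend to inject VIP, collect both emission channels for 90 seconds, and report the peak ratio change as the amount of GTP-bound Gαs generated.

Your 90-second window falls where VIPR1's transient Gq/11 activity matters most. KB1691 recruitment reflects that activity alongside Gs, so expect an inflated peak with BRET too.

Block Gq/11 by preincubating with 1 µM YM-254890 for 30 minutes at 37°C, and maintain that concentration through injection and acquisition. Correct the VIP traces for baseline and for buffer injections into equally treated wells, then report the remaining change as Gs. Because the evidence comes from split-luciferase assays, include matched DMSO wells to see how large the contribution is on your instrument.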